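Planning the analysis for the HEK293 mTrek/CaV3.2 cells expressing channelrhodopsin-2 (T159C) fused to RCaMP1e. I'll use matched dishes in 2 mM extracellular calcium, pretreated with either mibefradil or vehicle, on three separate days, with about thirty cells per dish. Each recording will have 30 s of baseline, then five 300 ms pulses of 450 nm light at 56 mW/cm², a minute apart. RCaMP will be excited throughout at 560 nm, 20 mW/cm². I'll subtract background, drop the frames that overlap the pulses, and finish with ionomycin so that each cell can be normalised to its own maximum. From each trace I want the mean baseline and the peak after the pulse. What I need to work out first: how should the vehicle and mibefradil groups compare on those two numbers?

I'll start with what sets the resting state. TREK should hold these cells at a negative potential, leaving CaV3.2 mostly closed but available. Blue light then opens channelrhodopsin, depolarises the membrane and recruits CaV3.2, which should supply most of the calcium rise.

My first worry is that continuous 560 nm light could open channelrhodopsin early, raising the vehicle baseline or inactivating CaV3.2. But T159C remains a blue-absorbing variant, with roughly a few percent of peak sensitivity at most at 560 nm. The imaging light is also only about a third as intense as the pulse, so I estimate a drive of around 1% of the stimulus or less. The channel closes within tens of milliseconds, so openings won't build up over the baseline, and TREK opposes the small current. I don't expect enough depolarisation to matter.

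Could blue light brighten the indicator directly and mimic a drug-resistant response? That is a problem with mApple-based sensors such as R-GECO1, but RCaMP1e is built on mRuby and shows little such photoactivation. Dropping the pulse frames removes light bleed-through, while the calcium signal should last long enough to be captured afterwards.

I also wonder whether a resting CaV3.2 window current could make the mibefradil baseline lower. That would require cells to rest at relatively depolarised voltages, which TREK works against, so any difference should be small beside the evoked response.

I therefore expect similar, low baselines in both groups and a clearly higher post-pulse peak with vehicle. At an effective blocking concentration, mibefradil should leave the peak close to baseline, perhaps with a small residual from incomplete block or calcium entering through channelrhodopsin itself. Ionomycin bypasses CaV3.2, so normalising to a saturating response should preserve that difference.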